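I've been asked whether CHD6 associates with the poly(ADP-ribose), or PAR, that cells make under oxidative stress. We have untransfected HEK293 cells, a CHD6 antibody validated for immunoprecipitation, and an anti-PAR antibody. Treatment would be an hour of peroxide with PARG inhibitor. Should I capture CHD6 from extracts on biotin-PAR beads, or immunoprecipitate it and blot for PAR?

I pause whenever a bait can influence how much of its ligand exists, since raising its level may empty the pool I want to sample. Overexpressed CHD6 does that to peroxide-induced PAR, giving misleadingly blank precipitates even with PARG blocked.

But that requires surplus CHD6, and these cells are untransfected. They contain their normal amount, and will mount their normal PAR response. Beads would only tell me about polymer that I had added, whereas my question concerns the cells' own.

So I'll immunoprecipitate. I'll give 1 mM peroxide and 5 µM PARG inhibitor, lyse cold with protease, PARP and PARG inhibitors, and blot for PAR and CHD6 beside the usual input and control IgG lanes.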